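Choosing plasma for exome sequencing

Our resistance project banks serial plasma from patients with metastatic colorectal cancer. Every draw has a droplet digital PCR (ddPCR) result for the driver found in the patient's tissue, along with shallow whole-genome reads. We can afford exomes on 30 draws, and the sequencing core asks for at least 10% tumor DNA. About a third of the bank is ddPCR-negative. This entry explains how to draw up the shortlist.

Screen every draw, including ddPCR negatives, against an ichorCNA floor measured in our own pipeline.

1. Estimate tumor fraction for the whole bank. Discarding negatives first could lose good candidates, because plasma can lack one mutation yet carry substantial tumor DNA.
2. Process healthy plasma excluded from the reference panel and patient plasma independently known to have low burden. Their scores define the floor. Healthy donors alone may put it too low.
3. Plot estimates against positive ddPCR allele fractions, and mark any plateau as unquantifiable. Some datasets level off near 5%, even at 6× with low-purity settings, while many reach zero, so another lab's floor will not serve.
4. Shortlist draws that reach 10% and clearly exceed the floor, since their signal is plausibly real.
5. For shortlisted negatives, calculate exp(−300 × nanograms assayed × expected allele fraction), using roughly half the tumor fraction. A tiny probability excludes low input as the explanation.
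6. Check those negatives against tissue copy number, neighboring draws and clinical course before ordering, because the frequency of true ddPCR misses is uncertain.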